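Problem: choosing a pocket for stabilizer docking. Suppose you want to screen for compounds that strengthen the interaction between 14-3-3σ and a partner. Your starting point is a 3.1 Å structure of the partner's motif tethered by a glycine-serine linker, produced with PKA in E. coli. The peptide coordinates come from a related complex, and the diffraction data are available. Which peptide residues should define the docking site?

Action: identify the bound residues first. Sparse evidence suggests that an apparently phosphorylated linker serine can occupy a neighboring groove backwards, in which case you would be docking against a partner surface that isn't there. Recalculate the map without peptide and generate symmetry mates. For each groove, follow the tail from the conserved C-terminal tryptophan, counting residues to the phosphate pocket. Where density fades, refine linker and motif candidates identically in both orientations and compare omit maps. Define the docking site only from a groove where the intended residue binds forwards.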